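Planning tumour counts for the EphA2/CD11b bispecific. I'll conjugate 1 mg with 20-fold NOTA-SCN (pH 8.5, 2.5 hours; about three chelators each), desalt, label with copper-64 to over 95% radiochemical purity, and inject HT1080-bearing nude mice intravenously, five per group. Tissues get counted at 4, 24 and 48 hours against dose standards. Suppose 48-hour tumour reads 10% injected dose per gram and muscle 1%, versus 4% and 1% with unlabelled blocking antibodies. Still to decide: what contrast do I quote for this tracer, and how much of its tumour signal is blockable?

My first question is whether the chelators have damaged the binding sites. Three per antibody, spread over dozens of amines, usually leave most binding intact, although a reactive lysine in a binding loop could matter. Severe damage would leave little to block, yet blocking removes six percentage points here. Partial damage might make this tracer worse than its parent antibody, but it wouldn't invalidate numbers measured for the tracer itself.

I also wonder whether blocking simply changes delivery. Muscle stays at 1%, which argues against the large fall in circulating tracer needed to explain a drop from 10% to 4%. Decay leaves about 7% of the copper-64 at 48 hours, but standards counted alongside the tissues correct for that.

I would therefore quote a 48-hour tumour-to-muscle ratio of 10:1, falling to 4:1 with blocking, and say that about 60% of tumour uptake is blockable, or 6% of injected dose per gram. The remainder plausibly reflects blood pool, passive retention and any incomplete blockade. I would attribute the blockable part to the two targets together, since combined blocking doesn't separate EphA2 on tumour cells from CD11b on host myeloid cells.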